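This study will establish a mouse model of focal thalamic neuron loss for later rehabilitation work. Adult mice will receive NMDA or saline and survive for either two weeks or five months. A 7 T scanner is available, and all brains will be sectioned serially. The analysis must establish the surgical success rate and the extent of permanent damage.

We will classify success by T2 imaging one hour after infusion and quantify damage by NeuN staining. Hyperintensity should then be distinct and maximal, with little in saline controls or failures. Because it is roughly five times the eventual lesion, it will serve only for classification.

Final volume will equal summed neuron-free area multiplied by the distance between sampled sections. Low-magnification cresyl violet tracing recovers only about half, and less at late survival, which could mimic recovery.

Evidence across laboratories is inconsistent, so pilot mice will test both the imaging threshold and the stain difference.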